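Anyone reading a Western blot would take a band slightly above a protein's predicted mass for a sugar-bearing form. With proteins that span the membrane repeatedly, it may be an aggregate made by warming the sample in harsh detergent. Analytical handling can thus counterfeit a natural modification.

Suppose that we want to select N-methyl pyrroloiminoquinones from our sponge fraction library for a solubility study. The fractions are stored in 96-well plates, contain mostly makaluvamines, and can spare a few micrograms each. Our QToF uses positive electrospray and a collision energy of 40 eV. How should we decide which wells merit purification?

Fragmentation also stresses molecules enough to alter them. Collisions correspond to the warm detergent, and methyl loss to the misleading band: methyl-free pyrroloiminoquinones can release •CH₃ and CH₄, apparently after the core rearranges. Picking wells by these losses would waste purifications on unmethylated compounds. Gentler handling clarifies the blot, but gentler collisions are not an established cure, so use independent evidence.

1. Run makaluvamines I (methyl-free) and A (N-methyl) to measure mass bias and test the criteria below.
2. Assign the class. Losses of HCN and CH₃NO suggest unbranched makaluvamines.
3. Seek an extra CH₂ in both precursor and core fragments, such as a core at m/z 202.0975 instead of 188.0818, or an N-methyl reference match.
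4. Shortlist those wells as putative, never accepting •CH₃ or CH₄ loss alone.
5. Locate the methyl by NMR, or against a standard's retention time and spectrum.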